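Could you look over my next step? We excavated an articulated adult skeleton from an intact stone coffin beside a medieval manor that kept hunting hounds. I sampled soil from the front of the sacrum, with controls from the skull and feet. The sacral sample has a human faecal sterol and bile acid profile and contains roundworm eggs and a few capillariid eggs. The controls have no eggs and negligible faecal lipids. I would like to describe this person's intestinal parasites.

Go ahead and report the sacral material as this person's gut contents. Its position already identifies the producer. It lay where the bowel decayed, inside a closed coffin, and your clean controls argue against faeces washing in.

With a loose dropping from the manor yard, I would ask for a comparison of dog and human DNA first. Such pieces can have convincingly human lipids yet be rich in dog DNA, so a hound's worms could be credited to a person. The hounds could not have defecated inside this burial, and host sequencing would add little.

Disaggregate a weighed subsample, microsieve it, and identify the eggs by shape, size and wall structure. Divide each count by the mass of soil actually examined to obtain eggs per gram, and show the controls alongside.

The roundworm eggs support infection during life. Be more guarded about the capillariids, because their eggs can pass straight through someone who has eaten infected animal liver. That caution applies even when the host is certain.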